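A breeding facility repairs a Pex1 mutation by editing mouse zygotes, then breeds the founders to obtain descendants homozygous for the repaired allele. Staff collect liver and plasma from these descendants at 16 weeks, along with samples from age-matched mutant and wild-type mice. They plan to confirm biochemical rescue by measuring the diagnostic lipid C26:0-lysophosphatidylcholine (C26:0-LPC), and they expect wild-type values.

**1. When can this marker stay high despite successful repair?**

It can persist for months after liver-directed treatment of an affected animal, even as total hepatic C26:0 normalizes, because the two pools differ in sources and turnover.

**2. Does that concern apply here?**

No. These mice inherited the repair in every cell, so they have neither uncorrected tissues nor an earlier period of accumulation.

**3. How should the staff proceed?**

They should compare the three groups as planned, expecting normal C26:0-LPC in liver and plasma. An elevated value would justify rechecking the allele and peroxisome function.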